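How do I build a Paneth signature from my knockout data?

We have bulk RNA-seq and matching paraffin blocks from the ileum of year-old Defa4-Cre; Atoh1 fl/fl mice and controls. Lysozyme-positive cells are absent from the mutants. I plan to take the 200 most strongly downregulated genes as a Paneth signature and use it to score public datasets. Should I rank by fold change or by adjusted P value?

Either ranking will probably put goblet and enteroendocrine genes into your signature. With age, this cross loses secretory cells broadly in the small intestine, although the colon keeps them. Before ranking anything, check Muc2 and Chga expression, then stain your blocks for MUC2 and chromogranin A against age-matched controls, with colon as a positive control. Do check, because the supporting evidence is slim and comes from TNF-overexpressing animals. If those lineages are depleted, you have a general secretory signature. Derive the Paneth one from sorted Paneth cells or validated 6–10-week-old mutants.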